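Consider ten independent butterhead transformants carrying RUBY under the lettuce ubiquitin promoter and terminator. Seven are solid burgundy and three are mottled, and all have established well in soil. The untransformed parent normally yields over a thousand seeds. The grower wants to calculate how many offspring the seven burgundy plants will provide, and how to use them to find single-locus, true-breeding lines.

The natural first calculation is seven times a thousand. It assumes that every plant has working ovules and working pollen, because selfing needs both.

Solid red plants can set seed with wild-type pollen but fail as donors, even when their pollen is yellow. This points to male sterility, which vigor does not reveal. Substituting a realistic 0–50 seeds per plant gives 0–350 in total. That range rests on sparse evidence, so check survival and seed set in your cultivar.

Because some plants will yield nothing, raise at least twice the lines required. Retain the mottled ones, which usually set seed and can have solid red offspring.

Because pollen seems to be the limit, supply it. Stagger wild-type sowings, wipe their pollen onto the burgundy plants' stigmas from the first flowers, tag those heads, and harvest about two weeks later. Let other heads self. Expect only tens of progeny per line, and count filled seed before allotting space.

The ratios follow from the gametes. A gamete lacks each hemizygous insertion with probability 1/2, so it lacks all k unlinked insertions with probability (1/2)^k. A cross involves one gamete from the transformant, making the pigmented fraction 1 − (1/2)^k. Selfing involves two, making it 1 − (1/4)^k. Crosses thus give 50% for one locus and 75% for two, which 40–50 seedlings can usually distinguish. Count pink seedlings as carriers, list mottled ones separately as probable silencing, and genotype greens if they are too numerous.

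For one harmless insertion, two thirds of selfed carriers are hemizygous. The chance that n red offspring include no homozygote is therefore (2/3)^n, about 4% for eight. Confirm candidates by progeny testing, and be ready to maintain hemizygotes.

Finally, since poor seed set accompanies intense pigment, use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator when a marker is all you need. Avoid 35S, which often silences in lettuce.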